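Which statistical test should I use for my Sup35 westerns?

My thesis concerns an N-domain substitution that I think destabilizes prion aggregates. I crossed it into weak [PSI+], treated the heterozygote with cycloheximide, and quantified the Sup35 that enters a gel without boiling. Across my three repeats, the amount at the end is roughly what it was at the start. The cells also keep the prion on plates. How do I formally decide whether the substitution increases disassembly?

Most people would test whether the after/before ratio is greater than 1 and give up when it isn't. That assumes soluble Sup35 would otherwise stay constant. In weak [PSI+] it normally falls, because aggregates keep capturing monomer while nothing new is made. Your flat result could reflect enough release to offset that entire fall, so you need a different reference.

Use a diploid with two wild-type copies, the same variant and the same total expression as your heterozygote. Pilot it to find a time with a clear decline, trying about 100 minutes first.

Then grow at least five cultures of each strain to log phase and take starting samples. Give half of each culture cycloheximide, and give the other half cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104. Collect the final samples at your chosen time. Measure soluble Sup35 by gel entry after incubation in 2% SDS at 53°C, and total Sup35 after boiling. Work out R = soluble after / soluble before for each half.

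You need both of these tests to succeed:

1. **In cycloheximide alone, the heterozygote's R is higher than the wild-type R.** Welch's t-test on log R is suitable. Your R can be at or below 1 and still pass.
2. **Guanidine lowers the heterozygote's R and brings back the decline.** Use a paired test, since the halves share a culture. This shows that the soluble protein can still join aggregates, which argues against a mere incorporation defect. Look at wild type with guanidine to gauge the drug's general effect.

Also run semi-denaturing agarose gels, where cycloheximide should shrink the polymers and including guanidine should leave them larger.

Keeping the prion is no objection, because enhanced release can coexist with unchanged colony color and even more heritable aggregates. If the tests are negative, try a greater proportion of mutant protein before giving up. If they are positive, write that they support enhanced resolubilization indirectly, since they measure neither its rate nor net clearance.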